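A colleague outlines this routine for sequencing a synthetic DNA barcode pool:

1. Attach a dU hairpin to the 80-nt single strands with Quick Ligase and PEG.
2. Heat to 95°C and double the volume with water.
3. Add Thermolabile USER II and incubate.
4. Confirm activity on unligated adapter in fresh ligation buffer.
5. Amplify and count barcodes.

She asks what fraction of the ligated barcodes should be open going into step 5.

Insert a column cleanup after step 2, and move the digest into CutSmart. With both changes, expect roughly 85% of ligated barcodes to open. As written, expect about 10%, while step 4 shows nearly complete cutting and gives false reassurance. What blocks the enzyme in the finished reaction has not been established.

For the revision, dilute 10 µL of ligation with 40 µL of water and recover it from an RNA Clean & Concentrator column in 10 µL. Mix each half with 3 µL water, 1 µL 10× CutSmart and 1 µL USER II (1 U/µL), and hold at 37°C for 15 minutes. At picomole scale and this length, allow for losing about a tenth on the column.

Replace step 4 with a ligated, defined-length oligo that goes through steps 1 and 2. Test direct enzyme, direct enzyme plus 1× CutSmart, and the revised route against their own no-enzyme controls. After denaturing electrophoresis, cleavage is one minus the treated-to-untreated ratio of the intact ligated band. Run the pool by the revised route unless a simpler arm also succeeds.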